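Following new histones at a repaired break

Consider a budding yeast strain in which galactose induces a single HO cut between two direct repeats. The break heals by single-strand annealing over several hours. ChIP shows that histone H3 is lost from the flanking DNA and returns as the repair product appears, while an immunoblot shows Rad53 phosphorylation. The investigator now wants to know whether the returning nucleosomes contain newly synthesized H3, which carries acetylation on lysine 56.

Simply adding an H3K56ac ChIP will probably give a flat trace relative to H3. ChIP reports deposition minus removal, and sirtuins appear to erase this mark before it accumulates, even with the checkpoint active. The experiment must therefore block removal.

Grow parallel cultures with and without 25 mM nicotinamide, a sirtuin inhibitor, present from before reassembly through the last sample. Measure cutting, repair and Rad53 phosphorylation in both. Sample closely as the product appears, because the signal fades even with inhibitor.

Immunoprecipitate H3K56ac and H3 from the same chromatin. At about 0.6 kb from the break and at an uncut locus, calculate R = (H3K56ac IP/input)/(H3 IP/input) and compare it with the value before cutting. Plot the loci separately, since nicotinamide can alter acetylation globally.

A transient rise confined to the break in treated cells supports deposition followed by rapid deacetylation. Judge assembly itself by H3 recovery. The evidence is limited to one break system and removal is inferred from inhibition, so establish peak size and timing in your own strain.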